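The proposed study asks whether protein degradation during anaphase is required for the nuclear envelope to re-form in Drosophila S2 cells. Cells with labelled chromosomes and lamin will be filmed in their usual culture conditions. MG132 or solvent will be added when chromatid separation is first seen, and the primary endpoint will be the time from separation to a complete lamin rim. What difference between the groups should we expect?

**Expected result.** Treated cells should be expected to exit mitosis, as controls do. In S2 cells at 25°C, 20 µM MG132 given at anaphase onset does not prevent exit, probably because inhibition accumulates too slowly. The same timing arrests human U2OS and hTERT-RPE1 cells at 37°C, but here a lack of difference could not show that degradation is dispensable.

**Amended treatment.** Our first approach will be early dosing combined with cell selection, followed in full before any part is varied. We will mark many metaphase cells in drug-free medium for multipoint imaging at 25°C. After the first acquisition round of 5 minutes, we will add MG132 to 20 µM and record for several hours. A vehicle dish will be handled identically.

**Inclusion.** Lead time is the time of anaphase onset minus the time of addition. The primary cohort will comprise cells with leads of 30–60 minutes, which we expect to remain in anaphase for hours. Other cells will arrest in metaphase, and we will allow for that loss when marking positions.

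**Scoring.** Anaphase arrest means that chromatids remain separated and condensed long after controls have exited. Whole movies will be read, because arrested cells often return to a metaphase-like state and a final frame would misclassify them. Cells without a lamin rim at the end will be reported as not having reached the endpoint.

**Pilot.** We will first plot each cell's outcome against lead time. Normal exits followed by anaphase arrests at longer leads will confirm the lag and fix the window. If only metaphase arrests occur, we will try dosing individual cells at onset, and use that timing if it holds anaphase. If no cell arrests, we will check the drug's activity and dose.

**Decision.** The requirement for degradation will be judged by comparing the cohort in the confirmed window with vehicle controls.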